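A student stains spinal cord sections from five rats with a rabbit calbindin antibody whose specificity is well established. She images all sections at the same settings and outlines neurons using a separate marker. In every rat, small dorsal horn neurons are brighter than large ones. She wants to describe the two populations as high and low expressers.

**1. Does her evidence justify those labels?**

It does not. Specificity tells her which neurons are positive. Their brightness also depends on epitope accessibility, which might vary between types enough to reverse their order. That bias would repeat in every rat and survive normalization.

**2. What should she do first?**

She should co-stain with a calbindin antibody from another host, preferably against another epitope, with titration, single-antibody controls and a fluorophore swap. From the background-subtracted means A and B of clearly positive cells, she calculates d = log2(A/median A) − log2(B/median B), using each field's medians. A one-unit gap between types means twofold disagreement. Confidence intervals should use rats as replicates.

**3. When can she claim an expression difference?**

She can when both antibodies give the same direction and disagree little relative to the effect. Otherwise, she should report weaker labeling with the named antibody and seek independent evidence, such as mass spectrometry of sorted cells, without averaging the stains. How often antibodies conflict like this is unknown, so she must check her own pair.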